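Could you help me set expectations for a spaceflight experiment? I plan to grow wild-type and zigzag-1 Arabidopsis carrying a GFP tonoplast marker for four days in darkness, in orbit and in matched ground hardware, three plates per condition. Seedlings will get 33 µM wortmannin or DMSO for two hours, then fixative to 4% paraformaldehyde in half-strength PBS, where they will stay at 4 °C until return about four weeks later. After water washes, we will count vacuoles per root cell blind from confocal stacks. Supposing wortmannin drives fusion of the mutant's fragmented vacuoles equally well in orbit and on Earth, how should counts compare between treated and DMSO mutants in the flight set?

If I imagine getting a misleading count despite sensible-looking controls, I first suspect the four weeks in fixative. Flight, ground, treated and DMSO samples all share that step, so matching them cannot show whether fixed vacuoles resemble living ones. Fading GFP could hide thin partitions, or poorly fixed tonoplast could break up, since formaldehyde crosslinks proteins much better than it stabilises lipids.

How bad would that have to be? The mutant has many separate vacuoles per cell, and wortmannin merges them into a few large ones. To erase that difference, storage would have to obliterate most boundaries in the DMSO cells or shatter the fused vacuoles in the treated ones. I expect some dimming, shrinkage and wrinkling, but GFP generally remains fluorescent in cold, buffered formaldehyde, and the marker is crosslinked in place. With no detergent or dehydration step, the outlines should remain countable. Gross damage would also show up as broken central vacuoles in the wild type. What could escape notice is a modest loss of the smallest vacuoles, which would narrow the difference without reversing it. Comparing live ground seedlings with siblings stored for four weeks would measure that bias.

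I also wonder whether fusion could continue while the fixative penetrates. These roots are thin, though, and any extra minutes are small beside a two-hour treatment. They would not make the DMSO cells fuse in the same way.

So I expect the treated flight mutants to have clearly fewer, larger vacuoles per cell than the DMSO flight mutants, shifting towards the wild-type appearance. Under your assumption, the proportional reduction should be similar to that on the ground, although the starting counts may differ. I would compare the same cell type and root zone, using the treated-to-DMSO ratio from plate means.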